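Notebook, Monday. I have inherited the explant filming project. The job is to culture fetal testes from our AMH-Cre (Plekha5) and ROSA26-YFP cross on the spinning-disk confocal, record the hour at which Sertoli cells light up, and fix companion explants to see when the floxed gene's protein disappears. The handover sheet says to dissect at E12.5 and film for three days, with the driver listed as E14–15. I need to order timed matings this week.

The natural first move is to follow the sheet and call frame one the negative baseline. But E14–15 tells me only that someone found deletion by that age. This line can have essentially every Sertoli cell labeled at E12.5, and the protein can vanish about a day later. I could spend three days filming YFP accumulating and mistake its crossing my detection threshold for recombination.

So I will first immunostain freshly fixed E12.5 testes for YFP, since live fluorescence may miss weak expression. If they are labeled, I will start at E11.5, sex by PCR, and fix one gonad immediately to test that baseline. Uncultured E12.5, E13.5 and E14.5 samples will anchor the movies.

Per embryo, I need the labeled fraction of Sertoli cells and the fraction of labeled cells lacking protein, with each transition bracketed separately. If my first stage is fully labeled, I can only write "by then."

The early date has thin support and labs disagree, so our own staining decides the schedule.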